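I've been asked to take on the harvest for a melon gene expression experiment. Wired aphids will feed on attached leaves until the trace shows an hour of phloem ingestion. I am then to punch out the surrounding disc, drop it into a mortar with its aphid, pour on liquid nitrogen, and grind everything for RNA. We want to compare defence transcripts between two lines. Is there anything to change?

I would think about which way the leaf faced if I had to find the stylets under a microscope, since they reportedly stay lodged in melon more often when the pour hits the side without the aphid. But these discs are going to be powder. Whether the stylets stay in or pull out, the same material ends up in the extraction. What I need is a quick freeze and no thawing. I'll chill the mortar beforehand, pour straight onto aphid and disc, and grind.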